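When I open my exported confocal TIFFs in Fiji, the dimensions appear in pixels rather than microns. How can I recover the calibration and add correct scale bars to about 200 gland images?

The export probably dropped the calibration, but your original confocal files (such as CZI, LIF or ND2) should still have it.

1. Open an original with the Bio-Formats Importer and read the pixel width under Properties in the Image menu. If you only have TIFFs, try importing those the same way.
2. Check that the export has the same pixel dimensions. If it was resized, multiply the pixel size by original width divided by exported width. Cropping alone changes nothing.
3. Sort the TIFFs into folders by pixel size, which changes with objective, zoom and frame size.
4. In the Process menu, choose Batch, then Macro. Select a separate output folder and run this, replacing 0.312 with your microns per pixel and 50 with your preferred bar length:

```
run("Set Scale...", "distance=1 known=0.312 unit=micron");
run("RGB Color");
run("Scale Bar...", "width=50 height=6 font=18 color=White background=None location=[Lower Right]");
```

This assumes single planes or projections. Test it on three images first, and keep the untouched files for measurements, since it converts to RGB and burns in the bar.

If no metadata survives, ask the facility for the pixel size at your settings, or image a stage micrometer with the same objective, zoom and frame size.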